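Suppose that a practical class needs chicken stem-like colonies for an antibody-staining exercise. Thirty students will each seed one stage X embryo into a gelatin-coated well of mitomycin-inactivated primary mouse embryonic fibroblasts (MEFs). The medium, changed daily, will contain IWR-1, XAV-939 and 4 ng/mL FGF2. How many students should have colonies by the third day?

Overgrowth by the fibroblasts is the obvious fear, but mitomycin has stopped them dividing. Less obviously, one component has been taken from mammalian practice on the assumption that it will serve a bird equally well. Living supports are not defined reagents, and success with one partner does not guarantee success with another.

The borrowed component is the MEF layer, and its performance has to be known from experience. In this medium it yields colonies from roughly a tenth of chicken embryos, even with both inhibitors. Expect about three successful students, with the rest wrongly blaming their dissections.

The instructor should substitute the STO mouse fibroblast line, which supports colonies from most embryos, although the reason is unknown and the evidence comes from one breed. Treat STO with 10 µg/mL mitomycin C for two hours, wash and freeze, then plate the day before class. Retain both inhibitors and 4 ng/mL FGF2. Derive afresh for each course, since the cultures persist for only several passages.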